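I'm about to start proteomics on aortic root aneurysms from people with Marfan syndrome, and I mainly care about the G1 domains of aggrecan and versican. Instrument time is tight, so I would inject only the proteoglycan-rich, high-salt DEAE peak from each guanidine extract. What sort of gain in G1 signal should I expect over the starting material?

Most people would enrich first, but you should expect G1 signal to drop for both proteins, even as proteoglycans become enriched overall. These proteins are partly cleaved in aneurysm wall, and versican's freed G1 fragment, versikine, separates from that peak. Aggrecan's probably does likewise. Signal from the G3 end tends to climb, so protein totals can look reassuring, and each domain needs its own reported value. Save some dialysed extract ahead of the column, deglycosylate and digest it, and spend your injections measuring total extractable G1 there.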